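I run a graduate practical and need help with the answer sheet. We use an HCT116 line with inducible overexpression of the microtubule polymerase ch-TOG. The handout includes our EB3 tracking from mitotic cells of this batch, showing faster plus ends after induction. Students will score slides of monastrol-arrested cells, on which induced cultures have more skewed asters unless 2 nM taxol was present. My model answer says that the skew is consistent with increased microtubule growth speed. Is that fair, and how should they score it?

Your answer is fair. I would object if students were deducing an unknown protein's function from the slides alone, because depleting a protein that favours assembly can also yield skewed asters that respond to taxol. Here you have raised the level of a known polymerase and measured faster mitotic plus ends in the same cells. The direction is already established, so teach the standard interpretation.

Give each group four coded slides covering induced and uninduced cells, each with and without taxol, all fixed after three hours in 70 µM monastrol. Agree on a definition of asymmetry before anyone starts. Have students divide asymmetric monoasters by all monoasters scored on each slide, then decode the slides and compare the fractions. Award full marks for identifying the increase and its rescue, and for citing both in support of the comet data.

Reports on how reliably aster shape follows growth speed are few and do not all agree. Ask students to check their scores against the tracking in the handout, as they should with any new system.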